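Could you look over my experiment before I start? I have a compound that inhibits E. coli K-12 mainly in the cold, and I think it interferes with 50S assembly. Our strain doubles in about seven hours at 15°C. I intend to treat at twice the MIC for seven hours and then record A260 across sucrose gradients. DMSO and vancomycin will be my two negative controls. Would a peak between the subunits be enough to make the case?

It would not, and your vancomycin sample may have one too. That long in the cold, it can produce a particle around 40S, just where 50S precursors run. Lysis is an unproven explanation and the evidence is narrow, so see what your strain does.

Your most useful change is to sample earlier. Add [14C]-uridine at dosing, and collect at four minutes, one hour and seven hours, reading counts and A260. Include both controls and chloramphenicol each time, using MICs measured at 15°C. Monitor turbidity and released RNA, and base your comparison on samples preceding any lysis or vancomycin peak.

If your particle appears early, check that it contains mainly 23S rRNA, with more immature 5′ ends by primer extension than the matching DMSO fraction. Look for DeaD when you run mass spectrometry against 15N-labeled ribosomes.

Then wash out the compound and chase with 1000-fold excess unlabeled uridine for at least three hours, alongside DMSO. Counts should move into mature particles.

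Reserve the word "direct" until bulk translation, cell-free translation and ribosomal protein synthesis prove unaffected above the MIC.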